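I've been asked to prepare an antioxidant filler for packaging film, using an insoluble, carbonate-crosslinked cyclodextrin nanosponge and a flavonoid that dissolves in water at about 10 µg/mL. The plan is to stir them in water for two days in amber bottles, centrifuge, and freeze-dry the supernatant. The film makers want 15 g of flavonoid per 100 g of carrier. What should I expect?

I notice that I'd be filling a solid from a liquid that holds almost none of the cargo. A porous host probably admits only dissolved molecules, so even strong binding may achieve little when the supply is so thin.

Here most of the flavonoid would stay as crystals, and keeping the supernatant would also discard any loaded sponge that settles. I expect a few percent at best, and we might wrongly abandon the filler.

Loading from concentrated ethanol solution and collecting the solid can give roughly ten times as much, though the evidence is narrow. I'll check that the flavonoid dissolves fully and that the polymer doesn't turn sticky. Then I'll stir 10 mg/mL flavonoid with 5 mg/mL carrier in absolute ethanol for 48 hours in the dark, filter, dry for three days at 25 °C, and assay before promising 15%.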